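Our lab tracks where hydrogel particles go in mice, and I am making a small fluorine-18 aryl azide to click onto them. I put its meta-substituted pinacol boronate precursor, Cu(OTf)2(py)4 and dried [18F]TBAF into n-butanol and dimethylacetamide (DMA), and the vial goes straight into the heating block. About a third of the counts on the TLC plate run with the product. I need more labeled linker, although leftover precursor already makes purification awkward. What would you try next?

The counts in your product spot come from fluoride that copper has joined to an aryl group taken from the boronate. A weak spot can look like a shortage of boronate, but it can also reflect the mixing sequence. When copper has time with fluoride first, conversion at low loading can be about twice as high. Early formation of a copper–fluoride species is the proposed explanation, though it has not been demonstrated. Your procedure allows no such time, and extra precursor would burden your purification further.

I would proceed as follows.

1. Weigh out 7 µmol of precursor, using mg = 7 × molecular weight / 1000, and dissolve it in 300 µL DMA.
2. In another tube, dissolve 7 µmol of the copper complex in 100 µL DMA.
3. Dry your fluoride with just 0.75 µmol tetrabutylammonium bicarbonate, then add 200 µL n-butanol. Keep that alcohol volume, because conversion suffers as the mixture approaches pure DMA.
4. Stir the fluoride with the copper solution for 5 minutes at room temperature, with no precursor present. This is the change that matters most.
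5. Add the precursor, stir for 10–15 minutes at 110 °C, let it cool, and add 1 mL water.
6. Read the plate and confirm the linker by HPLC co-injection. Also inject authentic protodeboronated arene to check that it separates, since it retains the azide and could occupy sites on your particles.

There is little evidence on how widely the benefit carries over, so alternate a few runs with and without the room-temperature stir. Once you see a benefit, keep the stir and trim precursor and copper together as far as your conversion target allows. To settle the heating time, compare conversion × 2^(−t/109.7) at each time t in minutes and take the highest. I would leave copper at one equivalent, because more tends to bring little gain and extra cleanup.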